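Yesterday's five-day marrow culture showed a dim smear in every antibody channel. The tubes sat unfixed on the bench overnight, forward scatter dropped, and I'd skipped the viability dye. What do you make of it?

The smear is most likely dead and dying cells. They bind antibodies nonspecifically and become more autofluorescent, and a night unfixed at room temperature would explain both that and the lower forward scatter. I wouldn't trust frequencies or intensities from this run, because subsets die at different rates and a scatter gate won't fully clean them up.

The culture may also have been unhealthy before harvest. Less likely, given the scatter change, is Fc receptor binding or autofluorescence from developing myeloid cells. To tell these apart, add DAPI or 7-AAD to a leftover tube, whichever has a free channel, and check that the smear sits in the positive cells. Then check any remaining culture with trypan blue. Good viability there puts the blame on the overnight wait.

For the repeat, I would do the following.

1. Harvest gently, keep the cells cold, and count them, aiming for at least 85% viability.
2. Stain up to a million cells in 100 µl with a fixable viability dye, typically at 1:1,000 in protein-free PBS for 20 minutes, then wash.
3. Block Fc receptors for 10 minutes, add antibodies for 20 to 30 minutes at 4°C in the dark, and wash twice.
4. Acquire within a few hours. If you must wait, fix in 1 to 2% formaldehyde for 15 minutes, wash, and refrigerate in buffer in the dark. Don't use DAPI or 7-AAD for viability in fixed cells.
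5. Include unstained cultured cells, plus a half heat-killed sample stained with the viability dye to check its separation.

If live cells still smear, look at the unstained tube. The same signal there means autofluorescence, whereas a clean tube points to blocking or antibody titration. If the culture itself is dying, check its density, feeding and growth factors.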